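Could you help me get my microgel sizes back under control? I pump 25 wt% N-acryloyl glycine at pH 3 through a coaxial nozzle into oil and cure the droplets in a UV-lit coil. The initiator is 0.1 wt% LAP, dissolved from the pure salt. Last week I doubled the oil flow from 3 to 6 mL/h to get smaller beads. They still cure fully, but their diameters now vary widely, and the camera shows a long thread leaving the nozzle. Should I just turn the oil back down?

Droplet uniformity depends on interfacial tension being strong enough, relative to drag and inertia, to pinch off each drop at the nozzle. An initiator supplied mostly as surfactant, such as water-dispersible TPO, lowers that tension and can cause jetting at only 0.1 wt% powder. With that product, I would cut the loading to about 0.001 wt% and allow 20 minutes of UV.

Your LAP is the pure salt and brings no surfactant carrier with it. Doubling the oil flow roughly doubled the outer capillary number, which readily explains the thread. So yes, turn the oil down and keep your recipe.

1. Return to 3 mL/h and watch the nozzle until single drops detach steadily.
2. Discard the output until the coil has flushed, since it still holds droplets from the jet.
3. Measure about 100 beads in oil, aiming for a diameter coefficient of variation below 10%.
4. For smaller beads, raise the oil flow gradually and stop before the thread appears. Recheck conversion by FTIR, because faster flow shortens the exposure.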